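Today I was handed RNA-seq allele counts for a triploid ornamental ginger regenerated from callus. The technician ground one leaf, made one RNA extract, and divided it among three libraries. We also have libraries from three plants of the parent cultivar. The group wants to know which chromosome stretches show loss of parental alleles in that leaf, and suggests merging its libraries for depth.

Could merging hide anything? It could if the libraries came from different plantlets or organs. Tissue culture can leave these with different deletions or different mixtures of cell lineages, so an intact sample supplies the allele that another has lost. I would then compare each with the parent separately.

These libraries all came from one tube of RNA, however. They sample the same cells, and their disagreements are technical. Merging is right.

After routine library quality checks, I will sum the counts. I will select sites that are heterozygous in all three parental plants, with depth above 10 and more than five reads per allele. Then I will plot the leaf's allele fractions at well-covered sites and look for loss running through neighboring genes. Where one of three copies is missing, the surviving heterozygous sites should sit near 1/2. Any partial loss within the leaf is common to all three libraries and will survive merging.

I will check candidate stretches in genomic DNA, since silencing can also remove an allele from RNA, and report the result for this leaf.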